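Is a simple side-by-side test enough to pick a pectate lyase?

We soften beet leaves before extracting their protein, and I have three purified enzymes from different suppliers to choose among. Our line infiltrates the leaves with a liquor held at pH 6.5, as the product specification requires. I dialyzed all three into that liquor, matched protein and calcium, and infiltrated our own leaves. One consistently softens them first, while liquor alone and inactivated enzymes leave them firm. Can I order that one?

Yes, you can. Testing everything in one solution misleads when you want to know what each enzyme can do at its best, since those with distant pH optima get underrated. That question calls for measuring pH profiles and giving each enzyme its own buffer and matching blank.

Your specification, however, fixes the pH at 6.5. An enzyme that would excel at pH 9 will never get that chance on your line. You compared them under working conditions, on the real leaves, with clean controls. Order the winner, and record that the ranking applies at pH 6.5.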